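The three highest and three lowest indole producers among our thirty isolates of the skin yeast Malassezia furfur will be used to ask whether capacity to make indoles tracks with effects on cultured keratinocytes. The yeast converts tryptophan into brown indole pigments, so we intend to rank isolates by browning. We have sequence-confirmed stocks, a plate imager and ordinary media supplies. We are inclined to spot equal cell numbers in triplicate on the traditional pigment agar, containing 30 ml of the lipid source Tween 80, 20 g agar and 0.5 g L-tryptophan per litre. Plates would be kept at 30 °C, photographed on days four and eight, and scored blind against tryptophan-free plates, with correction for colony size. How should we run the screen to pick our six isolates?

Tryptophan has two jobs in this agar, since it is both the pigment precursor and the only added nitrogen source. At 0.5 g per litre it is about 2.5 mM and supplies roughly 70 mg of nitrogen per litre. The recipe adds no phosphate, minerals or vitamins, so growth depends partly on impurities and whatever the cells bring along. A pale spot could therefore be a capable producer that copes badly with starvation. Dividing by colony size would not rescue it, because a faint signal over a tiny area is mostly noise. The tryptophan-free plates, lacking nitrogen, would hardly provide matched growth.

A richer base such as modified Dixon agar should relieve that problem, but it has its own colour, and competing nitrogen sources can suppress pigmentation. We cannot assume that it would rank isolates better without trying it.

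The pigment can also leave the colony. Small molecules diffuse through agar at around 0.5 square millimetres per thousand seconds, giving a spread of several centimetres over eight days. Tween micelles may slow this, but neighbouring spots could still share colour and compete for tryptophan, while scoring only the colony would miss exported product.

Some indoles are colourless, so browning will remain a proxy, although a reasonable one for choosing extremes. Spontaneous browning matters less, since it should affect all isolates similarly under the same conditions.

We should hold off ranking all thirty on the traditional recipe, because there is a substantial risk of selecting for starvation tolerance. Can we relieve that starvation without supplying competing nitrogen? Peptone is the main nitrogen source in modified Dixon agar, so omitting it would leave tryptophan dominant while malt extract supplies carbon and minerals. Would even growth then guarantee a fair ranking? The recipes cannot tell us. Experimental results indicate that pigmentation depends on both strain and medium, and that an isolate pale on Tween 80 agar can brown well on a fuller base. Missing sulfate is a suspected cause, and few strains have been examined.

We would screen all thirty on peptone-free modified Dixon agar with 0, 0.1, 0.25 and 0.5 g of tryptophan per litre, keeping the triplicates, imaging days and blind scoring, and ranking where colour has not saturated. Each spot should have its own well, scored across the whole surface against uninoculated medium. Before accepting the lowest three, we would confirm that they grow well yet stay pale on a glucose, salts and lipid medium containing sulfate and tryptophan. We are fairly confident that this would identify real extremes of pigment production.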